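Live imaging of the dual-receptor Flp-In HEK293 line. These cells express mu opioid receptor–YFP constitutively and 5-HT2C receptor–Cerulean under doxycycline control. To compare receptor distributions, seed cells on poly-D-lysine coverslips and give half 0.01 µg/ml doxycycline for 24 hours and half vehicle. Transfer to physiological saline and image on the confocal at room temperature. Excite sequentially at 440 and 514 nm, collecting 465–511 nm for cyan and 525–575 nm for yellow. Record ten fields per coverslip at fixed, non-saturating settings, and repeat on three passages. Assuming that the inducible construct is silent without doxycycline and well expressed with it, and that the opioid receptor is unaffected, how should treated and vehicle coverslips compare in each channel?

The most damaging wrong answer here would be cyan signal that you took for 5-HT2C receptor when it came from something else. YFP leakage would be particularly persuasive, since it would trace the opioid receptor perfectly and look like colocalization. However, YFP is excited only weakly at 440 nm, and only the blue edge of its emission falls below 511 nm. Multiplying those two small fractions gives roughly a percent or less of its normal signal, so YFP would have to be in enormous excess to rival well-expressed Cerulean. Flavin autofluorescence also appears at these wavelengths, but is usually faint in HEK293 cells in saline. Your vehicle coverslips contain both backgrounds and are imaged at the same settings, so neither would go unnoticed.

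What the vehicle coverslips cannot show is an artefact that needs Cerulean to be present, namely extra yellow signal after induction. Cerulean's emission does extend into 525–575 nm, and it could transfer energy to nearby YFP. Both routes require Cerulean to be excited, though, and it absorbs essentially nothing at 514 nm. Because you collect yellow only during the 514 nm scan, neither should matter. Energy transfer could dim the cyan modestly where the receptors associate, but would come nowhere near hiding induction.

You should therefore see strong cyan fluorescence on the doxycycline coverslips and only faint background on the vehicle ones, while the yellow channel shows the same intensity and distribution in both, within ordinary cell-to-cell variation. The opioid receptor will probably lie mainly at the plasma membrane, and the 5-HT2C receptor may well show a substantial intracellular pool as well as surface signal. Cyan clearly above the vehicle level can be read as the induced receptor, and the procedure is sound as written.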